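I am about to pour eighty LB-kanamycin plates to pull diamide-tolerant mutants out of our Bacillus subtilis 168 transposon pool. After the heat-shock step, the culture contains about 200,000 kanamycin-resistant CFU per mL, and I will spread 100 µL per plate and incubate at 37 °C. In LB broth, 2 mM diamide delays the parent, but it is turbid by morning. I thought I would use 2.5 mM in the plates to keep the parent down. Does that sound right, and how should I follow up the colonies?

Hold off on the big batch, because 2.5 mM will probably stop your mutants too. The selective agar dose may be nearer 200 µM. The likely reason is that a broth population collectively uses up diamide, while diffusion keeps scattered cells exposed.

1. Spread 100 µL of your heat-shocked pool on fresh kanamycin plates containing 0, 50, 100, 200, 300 and 400 µM. This pilot matters most, since the figure may vary with strain and handling.
2. Take the dose that shows discrete colonies and no satellites at 40 hours. Half the right dose can let satellites through, and twice it can leave nothing. If only the control grows, go lower.
3. Pour the eighty plates at that dose. They will screen 200,000 × 0.1 × 80 = 1.6 million cells, including siblings.
4. Pick onto diamide-free kanamycin agar at 16, 24 and 40 hours, then stop to limit spontaneous mutants.
5. Retest everything in broth at 2 mM, with equal inocula and at least three parental wells, timing growth to OD600 0.5. Expect most picks to be ordinary.
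6. Map the faster ones and check clean deletions at several doses.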